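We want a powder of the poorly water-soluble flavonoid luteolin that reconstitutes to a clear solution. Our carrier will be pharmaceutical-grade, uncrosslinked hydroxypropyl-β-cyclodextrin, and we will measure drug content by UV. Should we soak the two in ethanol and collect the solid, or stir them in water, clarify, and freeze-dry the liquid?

Loading a guest from a liquid that barely dissolves it can be wasteful when the host is an insoluble network. Probably too little dissolved guest gets inside, and loaded particles settle out of the fraction being kept. That may be why crosslinked nanosponges can load about ten times better by ethanol soaking and filtration.

Your cyclodextrin, however, is uncrosslinked and dissolves in water. It draws luteolin into solution as complexes form, and those complexes stay in the liquid that you keep. Take the aqueous route. Dissolve the cyclodextrin, stir with excess luteolin until equilibrated, remove the undissolved drug, and freeze-dry the clear solution for assay.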